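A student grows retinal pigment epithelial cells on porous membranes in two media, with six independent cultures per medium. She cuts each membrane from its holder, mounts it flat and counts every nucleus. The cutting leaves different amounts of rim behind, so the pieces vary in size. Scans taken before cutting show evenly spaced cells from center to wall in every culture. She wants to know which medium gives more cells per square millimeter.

**When would unequal trimming bias density?**

It does so when the discarded rim differs in density from the interior, as with ganglion cells in a retina. Samples must then be aligned and compared within a region they all retain.

**Does that apply to these membranes?**

It does not. The earlier scans show uniform spacing, so cutting removes cells and area in equal proportion.

**What should she calculate?**

She should divide each piece's nuclear count by its own area, then compare the media using one density per culture.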